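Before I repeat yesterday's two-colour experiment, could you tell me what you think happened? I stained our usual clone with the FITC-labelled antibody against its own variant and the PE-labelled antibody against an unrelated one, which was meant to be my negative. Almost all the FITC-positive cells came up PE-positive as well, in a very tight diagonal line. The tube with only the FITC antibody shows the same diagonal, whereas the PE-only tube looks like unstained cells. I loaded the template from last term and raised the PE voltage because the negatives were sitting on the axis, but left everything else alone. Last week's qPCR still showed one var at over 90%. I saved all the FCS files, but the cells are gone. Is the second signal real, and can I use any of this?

The second signal is almost certainly FITC spilling into the PE detector, and your data are probably usable. The FITC-only tube settles it, because it shows the same diagonal with no PE antibody present. Raising the PE voltage amplified the spillover, so last term's compensation no longer subtracted enough. The negative PE-only tube and your qPCR both fit a clone expressing one dominant variant.

I would reanalyse before repeating anything:

1. Open the FCS files and remove the old compensation matrix. Most digital cytometers save uncompensated values, so this is reversible.
2. Check that all tubes were acquired at the same voltages and that the bright cells are on scale. Saturated events cannot be corrected.
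3. Gate single cells and recalculate FITC spillover into PE from the FITC-only tube. The FITC-positive and FITC-negative populations should end up with the same median PE signal.
4. Apply this to the double-stained tube and view it on biexponential axes. Set the PE gate using the compensated FITC-only tube, since bright cells will still spread more widely.

If the two tubes now look alike, you have no detectable staining with the second antibody, and you can report the FITC-positive percentage as usual. Your PE-only tube has no positive population, so it cannot set the reverse correction, but that matters little here. It also cannot show that the PE antibody works, which you would need for a firm claim that the other variant is absent.

You only need to repeat for that control, or if signals were off scale or your instrument stored compensated values that cannot be rescued. In that case, set voltages first, then run fresh single stains, using antibody-capture beads for PE and ideally a line expressing the other variant. Negatives sitting on the axis are often just a display problem, so try biexponential scaling before changing the voltage, and recalculate compensation whenever you do change it.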